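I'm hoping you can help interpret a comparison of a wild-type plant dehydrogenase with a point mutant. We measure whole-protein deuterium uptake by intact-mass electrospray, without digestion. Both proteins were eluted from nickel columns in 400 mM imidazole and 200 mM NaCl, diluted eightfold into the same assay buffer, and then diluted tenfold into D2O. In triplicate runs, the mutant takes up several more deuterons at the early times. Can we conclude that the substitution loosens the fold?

That conclusion needs one more experiment. Your buffers match, but subtraction removes imidazole's contribution only if the two proteins are equally sensitive to it. The mutant might exchange normally in clean buffer and faster only with the additive present.

Even two states of one protein can differ like this. Imidazole promotes exchange in parts of the serotonin transporter, including TM10 and the TM12/C-terminal helix, under K+ but not appreciably under Na+. The evidence is limited to that detergent-solubilized protein and gives no mechanism, so your enzyme needs its own check.

1. Work out the exposure by dividing by the cumulative dilution. Your proteins equilibrated in 50 mM imidazole and were labeled in 5 mM. Carried-over NaCl was 25 and 2.5 mM.
2. Dialyze both thoroughly against the same assay buffer, and confirm that each still binds its cofactor. This is the essential step.
3. Label four sets of independent replicates: clean wild type, clean mutant, and each with imidazole restored to the original levels at both stages. Match pH and salt. Do not economize by spiking only the wild type, since it may be the insensitive one.
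4. At each time, calculate ΔD as mutant uptake minus wild-type uptake. Then calculate bias = ΔD(with imidazole) − ΔD(without). For its standard error, divide each condition's variance by its replicate count, add the four values, and take the square root.
5. Compare the differences with your own intact-mass error, and look for consistency across neighboring times. Thresholds borrowed from peptide measurements may not suit whole proteins.
6. Ascribe to the substitution alone only the difference between the dialyzed proteins. Any excess that is lost on dialysis and recovered on spiking requires imidazole. Both contributions can occur together.

Until then, state the observed increase alongside the residual imidazole concentration, without claiming that the mutant is intrinsically looser.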